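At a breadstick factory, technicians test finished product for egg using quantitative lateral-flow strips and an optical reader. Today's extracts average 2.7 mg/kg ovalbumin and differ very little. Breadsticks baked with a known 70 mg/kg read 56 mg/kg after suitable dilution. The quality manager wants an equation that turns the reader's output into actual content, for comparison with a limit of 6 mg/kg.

Strips, like ELISA plates, respond to protein that is extractable and recognisable after baking. Thus reading y equals content c multiplied by recovery R(c). Dividing by the control's 0.80 returns c × R(c)/0.80, which equals c only if recovery stays constant. At trace levels it can roughly halve, and so would the answer. Every replicate shares that bias.

Setting c to the limit shows that today's product fails if recovery is below 2.7/6 = 45%, so hold it.

Since R(c) is unknown, measure the curve. Add diluted egg premix to dough to give 0, 3, 6, 12 and 30 mg/kg of baked product, and extract each repeatedly alongside the samples. Between neighbouring references (c1, y1) and (c2, y2), the curve is approximately straight, giving

c = c1 + (y − y1)(c2 − c1)/(y2 − y1).

Avoid extrapolating below 3 mg/kg. Release only product that reads below an independently baked 6 mg/kg reference by more than the uncertainty. Evidence for the decline is limited and comes from ELISA, so these references also test whether your strips show it.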